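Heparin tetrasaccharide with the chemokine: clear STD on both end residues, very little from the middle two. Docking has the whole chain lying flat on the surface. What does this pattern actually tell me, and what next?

The pattern says that the end residues show more saturation on average, but it doesn't show that the middle is unbound or rule out the flat pose. Heparin binds mainly through sulfates and carboxylates, which STD cannot see, so tightly held residues can have their ring protons far from protein protons.

I would consider these explanations, in order:

- The middle binds through lysine and arginine salt bridges and is poorly saturated. Repeat with aliphatic and aromatic irradiation, checking each against a sugar-only control.
- Terminal protons relax more slowly and accumulate more STD. Measure T1s and compare initial slopes from a 0.5 to 4 s buildup.
- Exchange between free and bound states broadens the middle signals until their STD is undetectable.
- The chain binds in several registers or orientations, so you see an average that no single pose will fit.
- The chain really arches, or bridges a chemokine dimer. Check the oligomeric state with sugar present, since heparin often promotes association.

First overlay an unfiltered off-resonance spectrum on the free sugar's, under matching conditions. If the middle broadens severely and selectively only with protein, it probably binds along with the ends. Report that qualitatively, since neither percentages nor buildups can recover lost signals. Otherwise do the buildup, which needs no new sample. If the contrast disappears, relaxation was responsible.

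Next, run a 15N HSQC titration at about 50 to 100 µM protein, watching for precipitation. An extended patch of shifts would support the docked footprint, and mutating its basic residues provides a fallback test. Finally, if the line shapes passed, compare several poses with the buildups using CORCEMA-ST, allowing for different iduronate puckers.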